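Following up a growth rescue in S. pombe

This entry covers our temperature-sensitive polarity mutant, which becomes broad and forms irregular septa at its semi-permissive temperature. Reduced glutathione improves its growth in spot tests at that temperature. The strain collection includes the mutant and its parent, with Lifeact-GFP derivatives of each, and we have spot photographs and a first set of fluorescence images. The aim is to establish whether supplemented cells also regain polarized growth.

1. Begin with untagged strains. Lifeact affects actin turnover and can partly normalize shape, so imaging only tagged cells may understate rescue. Stain with calcofluor and record width at the septum, septum curvature, septum number and intensity individually, as they need not change together.

2. Measure growth in the same medium and at the same temperature, because rescue in a spot test may not appear in overnight liquid culture.

3. Run all eight combinations of genotype, reporter and glutathione side by side. Never interpret a negative result without this step. An untreated mutant that looks healthier when tagged is being suppressed by the reporter. Neither unchanged growth nor persistently dispersed patches rules this out.

4. For each biological replicate, calculate masking = (untreated − treated width in untagged mutants) − (untreated − treated width in tagged mutants). Report the mean ± t × SD/√n, using the 95% t value for n − 1 degrees of freedom. If the tag alters baseline or response, draw conclusions from untagged cells and use phalloidin for actin.

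5. Delete an enzyme of glutathione breakdown and assay growth over a twofold dilution series. Cells that benefit from the products should need more, possibly several times more. Improved rescue favours the intact molecule. An unaltered curve settles nothing, because remaining breakdown steps may be enough.

6. Image this background at a dose that works, repeating the reporter comparison. Width may respond only when degradation is impaired and the tag is absent. Include unsupplemented double mutants, since the deletion can improve morphology by itself.

7. Test the breakdown products and, in a separate strain, an importer deletion. Action of intact glutathione inside the cell predicts weak rescue by the products and none without the importer.

8. Keep claims narrow. Support for masking comes from a single mutant, does not establish a common mechanism, and does not show that glutathione restores patches. When plainly defective untagged cells grow better with no structural gain, the reporter is not responsible.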